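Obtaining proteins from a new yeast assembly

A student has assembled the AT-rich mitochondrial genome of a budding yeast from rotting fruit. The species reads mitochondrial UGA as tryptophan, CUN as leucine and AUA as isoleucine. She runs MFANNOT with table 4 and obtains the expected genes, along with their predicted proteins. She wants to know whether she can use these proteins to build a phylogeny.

She can use them after routine checks. Extra work is needed for yeasts such as Saccharomyces, whose code is table 3. That setting lets MFANNOT start genes at upstream AUA codons, so their coordinates are obtained under table 4 and their proteins translated separately. This species reads CUN as leucine and AUA as isoleucine, so table 4 is already its own code, and one run supplies both coordinates and proteins. She should inspect starts, lengths and introns against curated homologs as usual, then align the proteins and build her tree.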